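A rat with two levers may press both freely while taking plenty of nicotine. Some such rats prefer the drug lever only later, when each dose takes more work, possibly because accuracy was unnecessary before. Removing them after early training counts eventual learners as failures.

Chemically stimulated horse blood gives a burst of neutrophil activity that peaks near an hour, far later than reported for several other mammals. Nobody knows why, and protocols may contribute. A half-hour recording makes it look weak. These cases share an error of timing, in which observation ends before the slower subject has finished.

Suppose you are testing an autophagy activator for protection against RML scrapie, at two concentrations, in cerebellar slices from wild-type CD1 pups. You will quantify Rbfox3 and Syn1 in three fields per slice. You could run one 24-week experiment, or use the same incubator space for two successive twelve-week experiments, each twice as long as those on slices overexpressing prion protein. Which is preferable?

The shorter design inherits its length from a rapid model, and anything slower will be underestimated however often it is repeated. Overexpressing slices stand where the quick rats and other mammals stood, while wild-type slices are the late responders. Both short runs would end with no measurable injury, leaving even an excellent compound looking useless.

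Run the long experiment. Wild-type slices approximately keep pace with living mice: prion load plateaus near day 77, and neuronal and synaptic loss emerges from about day 140. These dates have little replication behind them.

1. Reserve 24 weeks of space and prepare a backup batch.
2. Allow 72 mL of dosed medium per insert, plus overage, for three 1 mL changes weekly.
3. Concentrate replicates on days 140 and 168, with day 168 primary.
4. Assess protection only once untreated infected slices show loss against age-matched mocks.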